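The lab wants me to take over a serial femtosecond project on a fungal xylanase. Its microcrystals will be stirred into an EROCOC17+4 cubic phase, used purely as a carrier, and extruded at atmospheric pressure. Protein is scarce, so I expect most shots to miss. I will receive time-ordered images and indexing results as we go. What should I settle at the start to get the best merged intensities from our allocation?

I need to settle injector temperature, since defaulting to 20 °C might cost data. For A2A receptor crystals in EROCOC17+4/cholesterol, 4 °C brings close to twice the indexed frames, though proportionally fewer hits index and merged data improve far less. I cannot assume the same for xylanase.

Once I know that carrier and crystals withstand the cold, I will take short 20, 4 and 20 °C blocks from one reservoir, equilibrating each time and leaving other controls alone. I will drop back-to-back repeats of an orientation, tally indexed frames and merge equal durations. Badly mismatched warm blocks mean reloading and trying again.

The cause is only partly understood. Cold streams are thicker, which likely helps by lengthening the beam path. They also snap less often, so staying in the beam may matter a great deal. How much each contributes remains open, and my blocks will not separate them. I can choose without that answer. I will use 4 °C if its merged advantage over both warm blocks exceeds their difference, and 20 °C otherwise.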